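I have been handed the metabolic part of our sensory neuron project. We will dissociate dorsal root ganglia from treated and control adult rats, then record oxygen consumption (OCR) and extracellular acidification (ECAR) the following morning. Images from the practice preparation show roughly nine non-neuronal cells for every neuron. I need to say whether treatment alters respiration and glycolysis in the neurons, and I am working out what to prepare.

I should test the mixed culture before arranging any purification. My instinct says that glia must supply much of the ECAR, but they can add very little to either readout, probably because these neurons dwarf them. Extra handling could cost me the big neurons.

What I need is a set of sister wells without neurons. Neurons grip bare plastic weakly, so I will omit coatings and wash those wells with medium soon after seeding, piloting the delay and wash number. The next morning, all wells get identical injections. Then I will count with NeuN and DAPI, because a quiet well proves nothing if I have emptied it.

After subtracting background, I will divide the washed rate by the mixed rate and multiply by the mixed-to-washed ratio of non-neuronal counts. That gives the non-neuronal share, which I need for OCR and ECAR, resting and stimulated, ideally in both groups.

If it cannot plausibly explain our effect, I keep the mixture, checking that neuronal proportions match. Otherwise, I enrich. The precedent is thin, so I will quote only my own percentages.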